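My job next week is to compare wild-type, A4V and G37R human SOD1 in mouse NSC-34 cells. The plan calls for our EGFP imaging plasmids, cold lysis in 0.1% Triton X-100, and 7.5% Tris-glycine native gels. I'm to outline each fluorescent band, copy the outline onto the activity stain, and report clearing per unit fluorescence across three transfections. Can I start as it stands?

Copying that outline assumes that everything inside it belongs to the molecule I care about. But a separation only groups things that move alike, and the expected member of the group tends to get all the credit. I'm reminded of fat-linked oligonucleotide drugs in plasma. They travel in an albumin-sized peak that can survive the absence of albumin, possibly because other carriers are about as big.

What else could be inside my outline? These cells make their own SOD1. It won't appear on the scan, so the band could look perfectly clean while mouse enzyme adds to the clearing. That addition should matter most for a scarce or sluggish variant, and I could miss the very defect I'm looking for.

I couldn't deduce the positions from mass, but they are known for this gel: SOD1-EGFP and endogenous SOD1 are too close for sound densitometry. So I'll first reclone all three with tdTomato, which gives enough separation. The EGFP plasmids can stay in use for microscopy and denaturing blots. I'll add untransfected and inactive G85R-tdTomato lanes, and if either clears at the fusion positions, I'll change the gel percentage or run time before quantifying.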